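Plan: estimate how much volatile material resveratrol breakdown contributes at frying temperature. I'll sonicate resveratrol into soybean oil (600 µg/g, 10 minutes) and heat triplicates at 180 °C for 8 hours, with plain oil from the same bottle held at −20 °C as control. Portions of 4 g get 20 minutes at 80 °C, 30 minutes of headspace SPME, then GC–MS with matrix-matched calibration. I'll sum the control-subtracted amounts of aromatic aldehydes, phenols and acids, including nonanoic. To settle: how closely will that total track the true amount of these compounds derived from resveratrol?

The total will track it poorly and will probably be a large overestimate, because my frozen control doesn't account for what the oil produces when heated.

Nonanoic acid is the clearest problem. Eight hours at 180 °C oxidises soybean oil extensively, and cleavage of its oleate chains gives nonanal, which oxidises to nonanoic acid. Resveratrol consists of two phenolic rings joined by a two-carbon bridge. It can plausibly give hydroxybenzaldehydes and phenols, but has no reasonable route to a saturated nine-carbon chain. Essentially all the nonanoic acid will therefore come from the oil, and subtracting unheated oil will credit it to resveratrol.

The error is unlikely to be small. Each gram contains only 0.6 mg of resveratrol against roughly 200 mg of oleate, and the hydroxylated aromatic fragments will account for only part of that 0.6 mg. Oil-derived acids could rival or exceed them. Matrix-matched calibration corrects for recovery but cannot identify a compound's source.

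I'll heat plain oil in triplicate alongside the spiked oil, with the same sonication, vessels and air exposure, and drop nonanoic and other fatty acids from the sum. Even that subtraction will be approximate, since resveratrol can slow oil oxidation and so change the background. I'll count only structurally plausible aromatics that exceed the heated control, and use carbon-13-labelled resveratrol if products found in both oils need firm attribution.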